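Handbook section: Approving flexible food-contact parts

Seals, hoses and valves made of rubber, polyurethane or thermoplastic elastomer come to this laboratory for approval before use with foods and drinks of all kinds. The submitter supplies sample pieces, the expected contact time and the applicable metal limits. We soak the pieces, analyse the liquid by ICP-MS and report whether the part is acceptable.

1. Soak separate replicates of every formulation in 3% acetic acid and in 50% ethanol. Acid usually extracts more zinc and aluminium, but ethanol can extract far more nickel or lead, for lead sometimes over a hundredfold. Either liquid alone can therefore pass a failing part.
2. Use polypropylene tubes and 2 mL per cm², including cut edges, because those also release metals.
3. Incubate at 40 °C for ten days, or 24 hours if contact lasts at most a day. Lead can emerge late, so short soaks cannot predict long ones.
4. Add ruthenium internal standard, dilute tenfold with 3.5% nitric acid, sonicate at 70 °C for 90 minutes, restore the volume and measure. Heating removes ethanol, and the standard corrects dilution errors.
5. Process blanks and set quantification limits for each liquid, so contamination is not mistaken for release.
6. Judge each element by its higher result, because the harsher liquid varies with element and formulation. Repeat borderline measurements.
7. Confirm consequential failures in the actual food, since simulants only approximate it.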